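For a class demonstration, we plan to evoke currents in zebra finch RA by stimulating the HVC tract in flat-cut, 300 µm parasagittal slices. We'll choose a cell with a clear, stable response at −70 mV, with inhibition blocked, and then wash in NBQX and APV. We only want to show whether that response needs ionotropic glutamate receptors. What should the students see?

You are sending signals along fibers in a thin section, where any that veer out of plane get cut. This probably explains why flat slices reportedly give smaller maximal HVC currents than those from hemispheres mounted dorsal side down on a roughly 26° ramp. For counting inputs, I would tilt the block and assess it by that maximum.

However, missing axons mislead only when the answer depends on how many remain. You are comparing one clear response with itself, and the same axons are present before and after the drugs. These synapses are glutamatergic, so cut flat as planned, record a baseline, and expect the current to all but vanish.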